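To tell whether papillomavirus has integrated into human DNA, laboratories use PCR to look for a drop in one viral region. A short target registers only breaks that interrupt it, so viruses broken elsewhere pass as intact. Any assay that samples one of several possible sites of change can give such false reassurance.

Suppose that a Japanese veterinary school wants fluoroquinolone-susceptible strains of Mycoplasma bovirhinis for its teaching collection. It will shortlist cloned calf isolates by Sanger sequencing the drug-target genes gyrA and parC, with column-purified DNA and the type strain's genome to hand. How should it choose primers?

Here too, one stretch of DNA would vouch for everywhere a change might lie. Type-strain primers correspond to the short viral target, although what they overlook is a whole second gene, so longer products won't help. Mutants would enter the collection as susceptible.

Most Japanese isolates examined carry a divergent homolog, parC′, usually alongside parC. The Ser80 substitution associated with low susceptibility often occurs only there, while parC reads cleanly as wild type. Use field-isolate genomes to design separate pairs for gyrA, parC and parC′, and run all three. Reject candidates combining a GyrA Ser83 change with a Ser80 change in either homolog. Shortlist those whose homologs are all wild type, then confirm their minimum inhibitory concentrations.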